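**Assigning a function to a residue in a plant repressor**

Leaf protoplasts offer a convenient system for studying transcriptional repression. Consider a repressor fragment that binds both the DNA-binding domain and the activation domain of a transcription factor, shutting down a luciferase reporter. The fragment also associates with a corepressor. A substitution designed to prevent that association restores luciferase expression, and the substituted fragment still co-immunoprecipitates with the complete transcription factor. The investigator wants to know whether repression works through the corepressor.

The complete transcription factor can be recovered through either of two attachments. Its presence in the precipitate therefore cannot show that both are intact. The substitution might have released the DNA-binding domain, restoring transcription, while the activation domain kept the proteins together. The first step below matters most because it exposes such a loss.

1. Prepare the complete factor and versions missing each binding region in turn. Precipitate all three with the normal and substituted repressor, including input samples and a control without bait. If a shortened factor binds only the normal repressor, the substitution has damaged the contact with the region that remains.
2. Perform these tests with the same repressor fragment used in the luciferase assay. A substitution tolerated by an isolated domain may disrupt binding in a longer construct.
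3. Establish which attachment matters by disabling the other in the normal repressor and measuring repression. Persistent repression shows that the disabled attachment is dispensable. It does not establish a corepressor mechanism, since one attachment remains.
4. Truncate the repressor, and score each piece for factor binding, corepressor binding and repression. A piece that represses without the corepressor argues against a simple corepressor requirement. A piece may also bind the factor without repressing it.
5. Remove the suspected docking region from the factor and ask whether it escapes repression. Baseline transcription must remain measurable, which may require a replacement domain and a matched reporter. Check an unrelated activator for general disruption of transcription.

Assign the substitution's effect to corepressor binding only if each factor contact survives separately. If one is lost too, conclude that repression may require that contact, the corepressor, or both.

These overexpression pull-downs establish neither affinity nor direct contact, which call for measurements with purified proteins. Findings from a short piece also need checking in the longer fragment, where the corepressor may still contribute.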